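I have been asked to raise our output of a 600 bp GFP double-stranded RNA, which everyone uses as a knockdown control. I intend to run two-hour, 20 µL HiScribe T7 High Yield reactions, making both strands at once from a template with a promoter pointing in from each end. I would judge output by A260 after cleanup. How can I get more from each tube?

I should replace the template. In this one-tube T7 reaction, outward-pointing promoters with separate target copies yield some three to seven times more duplex than my inward pair, although the reason is unsettled.

I'll set two T7 promoters back to back, 225 bp apart, between two GFP copies in the same orientation. Each outer end gets three terminators (T7, rrnB T1, T7) to stop outgoing transcription. After verifying both copies, I'll linearize in the backbone, transcribe, treat with DNase, trim the tails with RNase T1, and purify.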